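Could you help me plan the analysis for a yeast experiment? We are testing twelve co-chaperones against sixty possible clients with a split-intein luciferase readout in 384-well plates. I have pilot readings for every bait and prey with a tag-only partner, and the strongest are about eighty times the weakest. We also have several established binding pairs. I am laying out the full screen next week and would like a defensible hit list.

Your most important decision is to reserve wells for about 80 presumed negative pairs. Background may climb much more slowly than the product of the tag-only readings, so simply dividing by that product could bury your best-expressed binders.

1. Use the pilot to choose negatives spanning your candidates' control products. Co-chaperones can bind broadly, so include unrelated baits and preys.
2. Run negatives, candidates, established pairs and fresh tag-only controls together. Set some negatives aside for checking.
3. For each pair, calculate x = log₁₀(bait control × prey control) and y = log₁₀(pair signal).
4. Fit y = α + βx to the remaining negatives.
5. Order candidates by y − α − βx, and call hits above the negatives' 95th percentile. Expect about one non-binder in twenty to pass.
6. Check that the reserved negatives' scores show no tilt or curve against x, and mark candidates beyond the negatives' range.

If β comes out near one, division would serve equally well. A stringent cutoff may miss around half of real interactions, so retry important misses with the tags moved.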